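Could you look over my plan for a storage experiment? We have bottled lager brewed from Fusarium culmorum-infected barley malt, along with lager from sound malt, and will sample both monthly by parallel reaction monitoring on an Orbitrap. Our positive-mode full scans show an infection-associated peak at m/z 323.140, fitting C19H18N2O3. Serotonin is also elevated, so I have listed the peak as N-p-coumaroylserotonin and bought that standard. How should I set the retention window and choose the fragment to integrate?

Take both settings from the beer. In beer of this kind, the feature can resemble coumaroylserotonin and rise with serotonin, yet give cinnamoyl at m/z 131.050 instead of coumaroyl at 147.044. Its extra oxygen is then on the amine half. No resolving power separates these identical precursor masses, and a window scheduled around your standard could miss the marker.

First, acquire product spectra of 323.139 across the whole gradient, using infected-malt lager. Extract 131.049, 147.044 and 163.039, and subtract the acyl ion you find from the precursor. Cinnamoyl leaves 192.090, one oxygen more than serotonin.

Next, spike in your standard. A separate peak with a different acyl ion rules out your current label.

If you find cinnamoyl, schedule around the native peak, integrate 131.049, and test 103.055 and 77.039 as qualifiers. Tune collision energy on the extract, and confirm that the signal is lower in your control lager.

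Report storage changes as relative responses of a putative oxygenated cinnamoyl-serotonin derivative. The amine is unconfirmed, and the assignment rests on limited material, so let your own spectrum decide.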